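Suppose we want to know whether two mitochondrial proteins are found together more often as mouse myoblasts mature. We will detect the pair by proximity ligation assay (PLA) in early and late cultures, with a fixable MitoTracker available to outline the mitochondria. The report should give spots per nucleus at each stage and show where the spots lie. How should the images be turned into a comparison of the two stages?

Begin with how a spot comes to be counted.

1. Let N be the number of closely spaced target pairs per nucleus. Only a fraction, e, bind both probes, undergo ligation and amplify enough to pass the threshold.

2. The image captures a fraction, f, of those spots. A single plane misses much of the cell, whereas a full stack covers its depth. The dye-free count is U = N × e × f.

3. Assume that dye loading multiplies the count by a factor d, giving S = N × e × f × d. This step is a supposition. Bench experience in human HCT116 cells, with MitoTracker Red CM-H2XRos and green Duolink detection of IF1 and β-F1-ATPase, is that loaded samples show fewer spots, by an unknown amount. The dye may impair amplification, but comparing planes with projections, which changes f, could explain some or all of that. For mouse cells, it is a reason to check.

4. With e and f matched between stages, S(late)/S(early) = [N(late)/N(early)] × [d(late)/d(early)]. The obvious comparison of stained cultures therefore works only if d is alike at both stages.

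5. Omitting the dye removes d. Seed parallel coverslips, stain one set, and process both together. On the dye-free set, make whole-cell maximum projections, apply one threshold from controls lacking a primary antibody, and divide spots by nuclei. This is a precaution, without proof that the counts are better.

6. Projection discards depth and creates false overlap, so read location from single planes of the stained set.

7. N can rise simply because there are more mitochondria. Measure their content, by immunostaining if membrane potential differs, and also divide mean spots by mean content if content changes.

8. To use one set for both purposes, first image loaded and vehicle-treated cultures identically at each stage, ideally three times. Then f cancels, and the loss is 1 − S/U. It must be small beside the maturation effect and similar between stages.

Our question does not require both readouts from one cell, so we compare the dye-free counts and locate spots on the stained partners.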